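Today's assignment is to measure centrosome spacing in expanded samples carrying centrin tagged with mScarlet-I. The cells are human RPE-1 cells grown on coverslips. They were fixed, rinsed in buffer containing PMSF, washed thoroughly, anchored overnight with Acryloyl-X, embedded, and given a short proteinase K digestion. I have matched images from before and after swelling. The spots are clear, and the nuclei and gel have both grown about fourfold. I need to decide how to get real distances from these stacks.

PMSF alongside a gentle digestion makes me think of fission yeast. There, the Lallzyme used to remove the wall brings a weak protease that seems to finish the work of a minimal proteinase K dose, so inhibiting it can spoil expansion.

These are human cells, though. They have no wall and never met a wall enzyme, so there was no such helper activity to lose. The PMSF was also washed away long before proteinase K went in. I see no reason to redo the preparation, and the ordinary analysis applies.

I will register each expanded image to its unexpanded partner using rotation, translation and uniform scaling. The fitted scale gives me the local expansion factor, and the remaining mismatch shows me any distortion. After excluding torn or warped regions, I will locate the spot centers in three dimensions and divide each separation by that factor. I will report the corrected distances by gel, together with the registration error, so that nobody reads meaning into differences smaller than I can measure.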